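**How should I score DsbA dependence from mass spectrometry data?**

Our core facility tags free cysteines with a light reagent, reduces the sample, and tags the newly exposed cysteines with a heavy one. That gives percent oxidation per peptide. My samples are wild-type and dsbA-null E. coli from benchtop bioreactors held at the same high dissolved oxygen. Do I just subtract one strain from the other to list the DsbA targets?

That list would understate some targets and omit others. Well-oxygenated cells can form certain disulfides without DsbA quickly enough to keep up with growth, and a mass spectrometer cannot tell how a bond arose. Matching dissolved oxygen preserves the problem. Add cultures of both strains grown from small inocula in brim-full, sealed screw-cap tubes, with an aerated pair alongside. Acid-quench the moment you uncap them, then subtract within each oxygen condition. Look for peptides whose gap widens in the tubes, and report those as dependent under oxygen limitation.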